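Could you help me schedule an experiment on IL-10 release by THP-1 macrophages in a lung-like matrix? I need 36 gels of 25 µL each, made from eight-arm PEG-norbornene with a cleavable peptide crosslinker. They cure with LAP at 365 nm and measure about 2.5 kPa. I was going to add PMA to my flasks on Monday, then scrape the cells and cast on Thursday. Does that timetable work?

Move casting to Monday and use untreated suspension cells. Macrophages lifted from plastic can fare badly during photoencapsulation, even at settings that leave monocytes healthy. Put each cured gel in 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. On Thursday, wash at least twice and replace with PMA-free medium before stimulating. Other groups have had mixed outcomes, so cast spare gels to check viability on days 1, 3, and 7 and to confirm CD11b and CD68 expression before trusting the IL-10 readings.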